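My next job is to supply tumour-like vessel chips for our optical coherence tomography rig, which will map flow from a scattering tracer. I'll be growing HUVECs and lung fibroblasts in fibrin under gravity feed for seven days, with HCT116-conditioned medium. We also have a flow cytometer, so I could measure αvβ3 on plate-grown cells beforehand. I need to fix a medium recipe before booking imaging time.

The standard move is to take the dose with the highest αvβ3, but that rewards ever more conditioned medium and ignores whether tracer can get through. From one-half upward, networks grow into extreme forms and perfuse erratically. That has been seen rather than tallied, yet my scans depend entirely on flow. One-third keeps vessels open at around 1.5 times control width. I'll grow a few chips at zero, one-third and one-half and try dextran through them on day seven. Provided that check agrees, I'm booking the rig for one-third chips, whatever the cytometer favours.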